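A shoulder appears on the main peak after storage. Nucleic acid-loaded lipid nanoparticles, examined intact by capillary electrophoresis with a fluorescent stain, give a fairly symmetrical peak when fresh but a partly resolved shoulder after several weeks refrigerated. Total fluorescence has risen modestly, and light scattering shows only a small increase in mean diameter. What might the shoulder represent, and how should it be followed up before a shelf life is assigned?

The shoulder most likely represents a subpopulation of particles that has rearranged during storage, leaving its nucleic acid more accessible to the stain. That would explain both altered mobility and higher fluorescence with little size change. Limited fusion or aggregation is next, and could account for the slightly larger diameter. Leaked nucleic acid is also possible. Free mRNA usually migrates apart from the particles, but plasmid can overlap them under normal polarity with pressure. Because exposed cargo stains more brightly, the shoulder's area probably overstates its share of the material.

First, run stored and fresh material in one session with identical staining times and a fluorescent internal standard. If the fresh sample also has a shoulder, suspect the capillary or stain. Otherwise, spike the stored sample with free nucleic acid. Growth of the shoulder suggests released cargo, while a separate peak points to altered particles. If plasmid overlaps the particles, try an additional run with a neutral coating and reversed polarity (about −10 kV with 0.6 psi), which should bring free DNA out first. Keep normal polarity for tracking the shoulder, as it resolves particle subpopulations better.

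Next, treat an aliquot with the appropriate nuclease, using naked cargo as a digestion control. A shoulder that disappears indicates exposed or released material, whereas one that survives suggests protected cargo in permeable or fused particles. Measure RiboGreen or PicoGreen signal with and without Triton as well. A rising accessible fraction with an unchanged total confirms greater dye access. For fusion, look at polydispersity and use nanoparticle tracking or cryo-TEM, since mean diameter can hide a minor population.

Whether it limits shelf life depends on function. Measure cell potency with a full dose response, the integrity of extracted cargo, and lipid degradation by HPLC. For mRNA, add ion-pair reversed-phase HPLC for lipid adducts, which can reduce expression without changing apparent length.

Follow ideally three batches at 2 to 8 °C at 0, 2, 4, 8 and 12 weeks, continuing through the intended shelf life, with a 25 °C arm to reveal trends sooner. Integrate the shoulder by a fixed rule and set acceptance limits beforehand. If potency, encapsulation and integrity hold, it can remain a monitored attribute. If they decline, limit shelf life to the period that all batches support, or evaluate frozen storage with about 10% sucrose.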